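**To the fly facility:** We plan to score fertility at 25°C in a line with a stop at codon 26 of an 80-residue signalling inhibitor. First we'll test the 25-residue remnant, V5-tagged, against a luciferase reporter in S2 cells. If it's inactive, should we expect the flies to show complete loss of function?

**Reply:** Your cell assay uses a labelled substitute for what the animals make, and a label can get in the way of binding. Even a short histidine tag on ubiquitin can hinder its attachment to one target protein while sparing another, for reasons not established.

V5 lengthens your remnant by over half, so the flies might retain activity that the fusion lacks. Normal fertility would then wrongly suggest that the gene is unneeded.

We only suspect this in flies, but one inhibitor's twenty-residue remnant apparently works fully unless tagged. An inactive fusion therefore can't certify your line. Compare the exact untagged allele in S2 cells with wild type, empty vector and a version lacking all in-frame starts. A null should match that last version. Score fertility in a line that makes no peptide, too.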